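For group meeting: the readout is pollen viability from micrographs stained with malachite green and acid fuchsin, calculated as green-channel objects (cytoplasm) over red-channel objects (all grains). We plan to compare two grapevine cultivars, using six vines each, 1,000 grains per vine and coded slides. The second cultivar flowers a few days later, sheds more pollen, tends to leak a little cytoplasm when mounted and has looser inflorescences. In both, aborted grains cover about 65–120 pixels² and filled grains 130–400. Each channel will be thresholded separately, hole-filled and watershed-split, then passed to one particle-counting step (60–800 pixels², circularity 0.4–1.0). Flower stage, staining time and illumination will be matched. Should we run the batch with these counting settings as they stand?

Your ratio works if each grain gives one red-channel object and only filled grains give a green-channel object, equally reliably in both cultivars. The channel assignment makes sense for brightfield images, since fuchsin-stained cytoplasm absorbs green light and malachite-stained walls absorb red.

The later flowering is addressed by matching flower stage, and looser inflorescences have no direct route into the image count. Heavier shedding could crowd the slides, but you are scoring a proportion from a fixed number of grains, and watershed splitting should handle ordinary contacts between round objects. Grain sizes are the same in both cultivars and all fall within 60–800 pixels², so the window does not favor either one's grains.

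The leakage is harder to dismiss. Escaped cytoplasm can take up fuchsin and appear in the green channel, while having no wall to register in the red. A rounded droplet of 60 pixels² or more would pass your filter and count as a viable grain, and watershed splitting could separate it neatly from the grain it came from. That adds to the numerator alone, mainly in the second cultivar. For illustration, 50 such droplets per 1,000 grains would turn 70% viability into 75%. Coding the slides and replicating across vines would not remove that bias.

The droplet sizes are unmeasured, but your grain sizes show where the shared setting is needlessly permissive. The red channel needs its 60-pixel² floor to retain aborted grains. The green channel only needs to retain filled grains, which start at 130, so anything much smaller is unlikely to be one. Raising both floors would discard aborted grains and inflate viability, so the channels need different limits. The green floor also needs a little margin, because stained cytoplasm can be smaller than the whole grain.

I would therefore change the counting step before running the batch. Keep red at 60–800 pixels² and set green to about 120–800, with the same settings for both cultivars. First check the outlines on a few images from each, adjusting that floor if needed so that small filled grains are kept and droplets are rejected, then lock it for the full run.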